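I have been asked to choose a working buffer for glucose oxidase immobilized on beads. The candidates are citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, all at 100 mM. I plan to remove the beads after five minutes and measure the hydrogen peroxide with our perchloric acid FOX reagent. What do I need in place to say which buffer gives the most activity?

I need to know whether equal peroxide gives equal color in all five. With cumene hydroperoxide, the FOX response depends on buffer and pH despite a large excess of acid. At 440 mM perchloric acid, Tris at pH 10 gives about double the signal of Tris at pH 8. That is established for a different peroxide, so I must check mine. Otherwise I could pick the buffer that develops color best, and every replicate would agree with me.

I'll freshly dilute hydrogen peroxide to one concentration in all five buffers, in triplicate, well above the blank and inside the linear range. I'll use one reagent batch and subtract each buffer's own blank. Any buffer that matches my calibration buffer within acceptable error can share its curve.

For the others, matched curves are the sensible first remedy, though not a proven one. I'll make standards in the reaction buffer's own batch, strength and pH, fit the linear region, and calculate concentration as (blank-corrected signal − intercept)/slope. Only then will I rank the buffers.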